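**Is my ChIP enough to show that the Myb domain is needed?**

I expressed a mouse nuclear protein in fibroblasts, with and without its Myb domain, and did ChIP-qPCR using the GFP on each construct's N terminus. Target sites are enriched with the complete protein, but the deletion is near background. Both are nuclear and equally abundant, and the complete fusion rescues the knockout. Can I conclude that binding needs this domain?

Repeat the ChIP with both proteins untagged, using an antibody against a shared region, or with GFP moved to both C termini. GFP might mask a backup binding surface whose loss shows only after Myb is deleted. Neither rescue by the complete fusion nor equal abundance excludes that. To claim direct DNA binding, also titrate the purified, untagged pair against 20, 40 and 60 bp duplexes, as probe length can overturn a verdict just as tag placement can. Until binding fails across these conditions, report a defect of that particular fusion, with tag interference still possible.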